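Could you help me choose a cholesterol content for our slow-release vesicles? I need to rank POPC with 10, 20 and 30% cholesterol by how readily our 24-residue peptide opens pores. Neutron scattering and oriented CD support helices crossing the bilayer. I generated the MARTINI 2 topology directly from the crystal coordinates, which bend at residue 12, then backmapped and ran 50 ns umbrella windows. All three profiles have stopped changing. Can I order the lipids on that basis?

Profiles like yours arise in two stages: the coarse-grained run sets the peptide conformations, and the brief atomistic run samples around them. If residue 12 was assigned as a turn, it became a hinge that lets peptides double over inside the pore. Such U shapes can persist for microseconds, adding tens of kJ/mol to a perfectly steady profile. The penalty can differ between membranes, so hold the order.

1. Inspect the topology and, if it has a hinge, rebuild with all 24 residues helical, as your measurements support. This matters most.
2. Pull the nucleation coordinate to 0.7 and wait 5 µs, since cholesterol-rich membranes recruit peptides slowly. If none lines the defect, restart 0.025 higher.
3. Move to 1 in increments of 0.1, holding each for 500 ns. Equilibrate the extracted windows equally long.
4. Backmap and repeat your sampling, with three independent preparations and a bare control per composition. Then rank them.

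Other groups report mixed outcomes, so test this on your system. Tally spanning and doubled-over peptides at both resolutions, and report your original profiles separately for comparison.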